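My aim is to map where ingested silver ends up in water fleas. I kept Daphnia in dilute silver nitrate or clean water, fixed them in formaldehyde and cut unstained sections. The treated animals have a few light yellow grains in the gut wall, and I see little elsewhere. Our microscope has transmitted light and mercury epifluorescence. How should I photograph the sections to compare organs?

Test whether UV browns those grains before you call any organ negative. Silver deposits can be too yellow to stand out in brightfield, and those in fixed fly nephrocytes darken permanently after roughly 10 seconds of mercury light through a DAPI filter. For Daphnia this is unproven, so photograph spare treated and clean-water sections before UV and after 5, 10, 20 and 40 seconds in total. If only the treated sections develop brown grains, use the shortest fully effective exposure on every organ of every animal, then take matching brightfield pictures.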